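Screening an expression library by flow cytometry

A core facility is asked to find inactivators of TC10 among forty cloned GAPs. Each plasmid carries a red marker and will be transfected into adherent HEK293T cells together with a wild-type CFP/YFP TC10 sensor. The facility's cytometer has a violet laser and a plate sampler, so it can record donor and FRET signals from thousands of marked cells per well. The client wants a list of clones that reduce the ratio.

The routine procedure is to trypsinize each well and run the suspension, but that step alone can turn the TC10 sensor from nearly fully on to baseline. Real GAPs then resemble empty vector. Neither collecting more events nor standardizing the harvest restores the missing signal.

Move this screen to a microscope or bottom-reading plate reader, and measure the cells on the coated surface where they grew. At about 48 hours, obtain the background-corrected acceptor/donor ratio, R, for every clone, sensor alone, a known GAP, an unrelated GAP, and active and inactive sensor mutants. Trust negative results only if the known GAP works and sensor alone lies high on the scale (R − R_inactive)/(R_active − R_inactive), ideally near one. Confirm decreases in at least three separate transfections.

The cytometer is better suited to finding GEFs, because the low ratio of detached cells leaves room for a rise. Evidence for the detachment effect is limited to this overexpressed sensor and cell line, so check other systems both attached and detached, alongside the mutants.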